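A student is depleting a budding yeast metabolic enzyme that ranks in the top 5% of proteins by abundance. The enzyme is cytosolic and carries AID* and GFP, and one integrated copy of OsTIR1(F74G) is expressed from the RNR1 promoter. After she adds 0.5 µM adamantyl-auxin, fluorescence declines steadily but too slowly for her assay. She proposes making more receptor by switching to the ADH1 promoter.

Such curves arise when degradation only gradually outpaces synthesis of a plentiful protein.

**When does extra receptor backfire?** Very strong expression, as from TDH3, can increase basal loss and leave more target after treatment.

**Does that apply here?** No. RNR1 is weak and may be limiting for a highly abundant target, so her reasoning is sound.

**What should she do?** She should switch to ADH1 and repeat the time course, dividing background-subtracted fluorescence by its starting value. Even then, a protein this abundant may need two hours or longer.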